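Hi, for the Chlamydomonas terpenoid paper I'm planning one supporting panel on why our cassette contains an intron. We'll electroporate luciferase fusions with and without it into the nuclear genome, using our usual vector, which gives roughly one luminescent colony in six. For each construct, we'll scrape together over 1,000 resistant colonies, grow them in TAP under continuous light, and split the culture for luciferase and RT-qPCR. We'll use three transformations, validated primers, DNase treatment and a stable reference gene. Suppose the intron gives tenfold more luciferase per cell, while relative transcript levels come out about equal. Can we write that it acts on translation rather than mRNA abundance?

To infer translation, we need equal qPCR signals to mean equal amounts of intact message. Position effects should average out over 1,000 colonies and three transformations, while DNase, validated primers and a stable reference cover the usual qPCR errors. Completely silent clones are harmless too, since they dilute both readouts of the split culture equally.

But five in six colonies are dark, and we don't know that they make no RNA. Chlamydomonas often truncates or rearranges incoming DNA, and fragments can be transcribed from the cassette promoter or neighbouring sequence. Any such RNA containing our amplicon counts as message while producing no light.

Could that hide a tenfold difference? If we set functional message at 1 without the intron and 10 with it, a shared background of 17 brings the measured ratio down to 1.5. Each dark clone would need three or four times the RNA of a luminescent intronless clone. That is demanding, especially as aberrant RNA tends to decay, though conceivable when intronless expression is very weak. Background seems more likely to compress the difference than to erase it, and labs differ on whether RT-qPCR misses construct differences in such pools.

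We also have a route that needs no shared background. An intron can change processing, so the intronless transcript may be cryptically spliced or prematurely polyadenylated while retaining our short amplicon. This would recur in every transformation, and primer validation would not reveal it. Since introns in Chlamydomonas commonly raise transgene mRNA levels, an apparently flat result gives us particular reason to ask which molecules we counted.

So we shouldn't write that it acts on translation, because there is a real risk that the pools differ in intact mRNA. For a supporting panel, we can run the experiment as planned and say that the intron raised luciferase activity per cell tenfold without a comparable change in RT-qPCR signal, leaving the mechanism open. That fully justifies the cassette.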